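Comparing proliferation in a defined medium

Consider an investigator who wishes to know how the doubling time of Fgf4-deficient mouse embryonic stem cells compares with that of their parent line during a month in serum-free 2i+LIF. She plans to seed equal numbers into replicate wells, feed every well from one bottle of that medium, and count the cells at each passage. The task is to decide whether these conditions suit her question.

The conditions are appropriate. Practical experience shows that Fgf4-deficient cells expand much more slowly over long periods in this medium, so routine stocks can reasonably be given 10% fetal bovine serum. This investigator, however, is measuring serum-free growth itself, and supplementation would alter the very condition under study. For each passage, doubling time is the elapsed time divided by log2(cells harvested/cells seeded). A difference would describe the lines without establishing FGF4 loss as its cause. She should keep both in the same serum-free medium and report their doubling times across the month.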